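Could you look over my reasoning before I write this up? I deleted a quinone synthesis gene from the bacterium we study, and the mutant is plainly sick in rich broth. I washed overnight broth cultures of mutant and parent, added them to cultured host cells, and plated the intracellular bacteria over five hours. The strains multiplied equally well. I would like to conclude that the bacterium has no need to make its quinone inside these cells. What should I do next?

Your inoculum came from rich broth. Washing leaves membrane quinone in place, and a pool too small for broth may support hours of intracellular growth.

Pre-grow both strains in defined medium with quinone titrated to limit mutant yield while preserving viability, and separately with ample quinone. Assay each with and without a separately titrated add-back, counting from entry and sampling longer. If only the depleted mutant fails and add-back rescues it, carryover probably hid the requirement. Evidence for this effect is indirect and from one species, so let these controls decide.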